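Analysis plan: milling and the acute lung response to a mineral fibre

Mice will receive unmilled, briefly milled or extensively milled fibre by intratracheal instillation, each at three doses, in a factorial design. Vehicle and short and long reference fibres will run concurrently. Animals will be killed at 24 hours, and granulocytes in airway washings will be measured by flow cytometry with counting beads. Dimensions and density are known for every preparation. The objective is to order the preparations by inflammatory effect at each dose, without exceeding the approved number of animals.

Primary endpoints. Ranking will require both the granulocyte count and a lesion score from unlavaged lung taken at the same time. A cytometer can count only the cells that reach the tube. Long fibres may obstruct their recovery through congestion and interstitial thickening, which could make unmilled material appear gentler than milled material.

Sampling. Because animal numbers are fixed, the left lung will be tied off before the right is washed three times with cold saline. The whole-lung volume of 0.8 mL will be reduced equally for all mice, and the return recorded. Granulocytes will be calculated as total cells multiplied by their gated fraction.

Tissue assessment. The left lung will be instilled with 10% formalin, embedded flat, sectioned at 4 μm and stained with haematoxylin and eosin. A masked reader will apply a prespecified scale to infiltrates, early granulomas and interstitial thickening, including peribronchiolar and perivascular areas. Sampling one lung may miss patchy lesions, and this will be declared as a limitation.

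Dose metric. Each mass dose will also be expressed as fibre number by dividing by mean fibre mass (density × π × diameter² × length / 4).

Validity checks. The long reference must register on both endpoints. Should it register histologically alone, the cytometric order will be considered unreliable. Fluid return will be reviewed in discordant groups, without taking normal return as proof that cells were recovered.

Decision rules. At each dose, concordant endpoints will determine the order. A preparation with severe lesions and a modest count will be recorded as probably undercounted and reported as tied or unresolved, with both values displayed. It will never be placed lower on the strength of that count. Classification as weakly inflammatory requires low values for both.

Interpretation. No numerical adjustment will be made, because support for this bias is limited and its mechanism and magnitude are uncertain. Conclusions will cover acute effects only.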